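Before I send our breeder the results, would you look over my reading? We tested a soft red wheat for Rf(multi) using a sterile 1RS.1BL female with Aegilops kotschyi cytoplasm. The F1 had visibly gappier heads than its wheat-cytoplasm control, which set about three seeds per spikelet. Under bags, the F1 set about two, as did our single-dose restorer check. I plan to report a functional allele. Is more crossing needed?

The usual practice is to call the allele straight from the F1, and its flaw is that near-sterility there can conceal a good restorer. That outcome requires a backcross to the maintainer before any verdict. Your hybrid, however, matches the single-dose check, so restoration is already demonstrated. The gaps are ordinary for one copy, which supports roughly two thirds of a full head. Send the report as planned, with no extra generation. Include the check's value and name the female, because the same allele may perform differently in another combination.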